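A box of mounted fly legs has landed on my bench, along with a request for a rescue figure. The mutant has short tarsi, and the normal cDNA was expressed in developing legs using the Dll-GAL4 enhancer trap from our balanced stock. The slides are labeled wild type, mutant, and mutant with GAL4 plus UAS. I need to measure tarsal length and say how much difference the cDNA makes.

Why is that stock balanced? The insertion is a lethal allele of Distal-less, which tarsi need. One copy might shorten them further in our mutant, in which case a useful cDNA could leave the legs looking just like the plain mutant's. I cannot tell from these slides.

I will cross for mutants with that same driver chromosome and no cDNA, then report the rescue mean minus their mean, with a confidence interval. Comparing them with plain mutants will reveal the driver's own contribution. Until then, I can say only whether normal length was reached.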